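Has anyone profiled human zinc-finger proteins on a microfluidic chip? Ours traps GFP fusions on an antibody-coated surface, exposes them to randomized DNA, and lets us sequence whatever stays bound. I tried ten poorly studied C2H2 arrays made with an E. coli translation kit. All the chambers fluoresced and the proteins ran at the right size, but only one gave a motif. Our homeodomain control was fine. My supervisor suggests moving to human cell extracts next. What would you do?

I would remake them in wheat germ extract. Your return is ordinary for bacterially translated finger arrays. In bead selections, human cell lysate only lifts the odds from something like 10% to 15–20%, while wheat germ brings them to around 50%. Your chip likewise needs protein that binds DNA selectively, and neither a glowing chamber nor a correct band demonstrates that. The homeodomain shows that the device works, but says little about these preparations.

Move the inserts into an SP6 wheat germ vector with eGFP at the N terminus. For the big proteins, build the isolated array as well as the full-length form. Run high-yield coupled transcription-translation, capture the products, and flush out extract and template before introducing the library in zinc-supplemented buffer. Score each prep by motif enrichment, and verify hits with another assay or a repeat run.

Those odds are approximate and may shift on a chip, so load your one success and a few failures from both sources side by side. Keep human extracts for whatever remains negative or seems to need mammalian partners. Some candidates may have no sequence preference at all.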